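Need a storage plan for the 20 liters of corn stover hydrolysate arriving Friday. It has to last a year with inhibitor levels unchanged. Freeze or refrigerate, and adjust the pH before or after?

Freeze it, and adjust the pH after thawing, just before use. Refrigeration is fine for a few weeks, but over a year you risk mold, precipitation and drift in furans and phenolics. Raising the pH first encourages those changes, especially if you overshoot into alkaline conditions.

On Friday, mix the whole lot thoroughly and split it into single-experiment portions, stirring as you go so any solids are shared evenly. Use tightly capped polypropylene or HDPE bottles filled to about 80%, which means 25 one-liter bottles or 50 half-liter ones. Spread them out to freeze quickly and keep them in a manual-defrost freezer at -20 °C. If you have room at -80 °C, that is safer, particularly for enzymatic hydrolysate or concentrated syrup.

No storage guarantees zero change, so measure pH, sugars, acetic acid, furfural, HMF and total phenolics on arrival and every three months. Keep a dozen small reference tubes at -80 °C to run alongside, so you can tell storage changes from assay drift.

Thaw each bottle completely, capped, in the fridge and mix well, because solutes separate during freezing. Then adjust the pH, spin out any precipitate and filter through 0.2 µm. Avoid autoclaving, which changes the inhibitor profile, and don't refreeze leftovers.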